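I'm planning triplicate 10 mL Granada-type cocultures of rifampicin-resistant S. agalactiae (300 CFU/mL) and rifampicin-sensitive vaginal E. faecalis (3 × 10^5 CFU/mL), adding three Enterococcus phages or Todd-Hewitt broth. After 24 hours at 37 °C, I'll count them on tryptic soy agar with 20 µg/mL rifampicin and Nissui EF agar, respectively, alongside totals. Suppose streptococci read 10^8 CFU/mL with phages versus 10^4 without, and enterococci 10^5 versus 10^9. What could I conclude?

Your counts depend on each agar reporting the right organism. Rifampicin also selects spontaneous resistant enterococci, but at a rough frequency of 10^-8 to 10^-7, your controls would contain only 10 to 100 per mL, well below 10^4. Even a jackpot would inflate the control count and understate the benefit.

Phages travel with the sample and could kill enterococci on the EF plate. To create your difference, though, they would have to eliminate 99.99% of cells after dilution, having spared them for 24 hours in broth. The survivors are probably largely resistant, and killing on the plate couldn't explain the streptococcal increase.

EF agar's selective ingredients could also reduce recovery of stressed enterococci, but hardly ten-thousandfold. Your totals check this: expect about 10^8 with phages and 10^9 without.

You could conclude that the cocktail leaves about four logs fewer enterococci and allows about four logs more S. agalactiae at 24 hours, most plausibly by relieving competition. Enterococci end near their inoculum, so they are held back rather than eradicated, and may have fallen and regrown. This applies to your marked strain pair in this medium, while improved pigment detection or recovery from swabs would need separate testing.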